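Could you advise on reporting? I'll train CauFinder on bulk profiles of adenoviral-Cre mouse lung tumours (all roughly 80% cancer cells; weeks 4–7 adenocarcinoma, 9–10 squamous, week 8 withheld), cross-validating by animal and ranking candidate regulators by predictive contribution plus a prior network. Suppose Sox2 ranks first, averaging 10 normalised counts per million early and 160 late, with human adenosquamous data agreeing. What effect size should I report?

The rise from 10 to 160 counts per million is 16-fold, and the question is whether anything besides the cancer cells could produce it. Bulk tissue includes stroma, immune cells and sometimes Sox2-positive airway epithelium picked up during dissection. However, cancer content is about 80% throughout. Assuming roughly similar RNA yield per cell, the remaining fifth would have to gain about 750 counts per million on average to supply the extra 150. Stromal and immune cells express little Sox2, so this would require massive airway contamination confined to late samples. That is unlikely, and the human agreement also favours a change in the tumour cells.

The adenovirus does more than deliver Cre, since it also provokes inflammation and epithelial repair. That response is strongest in the first week or two, however, and all animals receive the vector. It is a poor explanation for a large rise at weeks 9 to 10 in a well-established squamous lineage factor.

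The effect size to report is therefore a 16-fold increase in mean Sox2 expression in squamous tumours relative to adenocarcinomas, or a log2 fold change of 4. Give both means, the number of animals and a confidence interval from an animal-level count model, noting that week 8 was withheld. No purity correction is needed. Report the first-place CauFinder rank separately, as a prioritisation that draws partly on the prior network. The fold change describes the expression difference between stages, while the size of any causal effect on the transition would come from perturbing Sox2.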